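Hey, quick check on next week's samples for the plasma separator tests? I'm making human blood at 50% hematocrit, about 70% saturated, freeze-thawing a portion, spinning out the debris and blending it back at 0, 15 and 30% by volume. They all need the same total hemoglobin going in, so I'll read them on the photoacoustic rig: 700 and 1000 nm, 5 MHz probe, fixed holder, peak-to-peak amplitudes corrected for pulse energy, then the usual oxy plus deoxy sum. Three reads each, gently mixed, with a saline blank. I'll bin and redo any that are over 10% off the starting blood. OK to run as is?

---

The aim is equal total hemoglobin, while the rig records pressure amplitude, which depends on absorption, local light fluence and the conversion of heat into sound. Pulse energy correction and the fixed holder deal with laser drift and geometry, and gentle mixing deals with settling. Saturation may shift during handling, but two wavelengths on opposite sides of the isosbestic point should largely accommodate that. Removing membranes should lose little hemoglobin if lysis is thorough, so the blends ought to be closely matched already.

What remains assumed is that hemoglobin gives the same signal inside and outside cells. At 700 and 1000 nm, whole blood scatters much more strongly than it absorbs, because of the refractive index difference between red cells and plasma. Adding 30% lysate lowers the hematocrit to about 35% and also puts hemoglobin into the plasma, shrinking that difference. Both changes alter scattering, and therefore how much light accumulates near the surface and how deep it penetrates. The initial pressure and its frequency content at a 5 MHz probe can then change even with identical total hemoglobin.

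The oxy plus deoxy sum would report that change as a concentration difference. Saline contains no scattering cells and cannot expose it, and triplicate reads would simply repeat it. Since the bias follows the lysate fraction, correctly made samples could fail each time they were remade, or be adjusted until they were truly mismatched.

A bias exceeding 10% is a realistic risk, especially in the 30% blend, although its size depends on the geometry. The photoacoustic reading should therefore not decide which samples are discarded. The blending can stay as planned, with total hemoglobin checked by a method that fully lyses each aliquot, such as Drabkin's assay or a hematology analyzer, and the 10% limit applied to that result.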